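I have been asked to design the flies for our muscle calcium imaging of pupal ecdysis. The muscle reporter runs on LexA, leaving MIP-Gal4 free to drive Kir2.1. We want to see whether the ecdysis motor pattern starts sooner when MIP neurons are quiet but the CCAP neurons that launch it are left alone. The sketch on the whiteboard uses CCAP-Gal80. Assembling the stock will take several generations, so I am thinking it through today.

Before committing, I need a Gal80 that can keep up with MIP-Gal4 in abdominal neuromeres 1–4, where the launching cells sit. Despite its name, CCAP-Gal80 lets some activity through there. Those cells co-express bursicon, and both Pburs-Gal80 and Burs-Gal80 shut the driver down in them. Partial silencing ought to delay the motor pattern, working against the very effect we seek, so I am changing the sketch to Pburs-Gal80.

The price is that the bursicon-negative CCAP/MIP neurons of neuromeres 8–9 will probably be silenced. I can accept that if I count them among my targets.

My choice rests on larval reporter staining, with no direct measure of pupal Kir2.1. While the stock is being built, I will test all three Gal80s against MIP-Gal4 with UAS-mCD8-GFP at our imaging stage. Going segment by segment, I will accept a line if the launching cells stain for CCAP but not GFP, and the targets stay green.

Then I will compare pre-ecdysis-to-ecdysis latency across the Gal80 genotypes, flies lacking Gal80, and parental controls, keeping the stains beside the traces.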